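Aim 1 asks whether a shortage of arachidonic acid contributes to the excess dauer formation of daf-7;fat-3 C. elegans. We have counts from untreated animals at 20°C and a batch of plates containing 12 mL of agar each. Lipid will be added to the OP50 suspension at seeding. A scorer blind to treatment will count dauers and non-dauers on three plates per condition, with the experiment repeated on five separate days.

**Treatment.** The primary supplement will be methyl arachidonate. With this feeding route, free arachidonic acid can leave dauer formation unchanged at a concentration where its methyl ester rescues. Testing only the acid could therefore make us reject a correct hypothesis. We will also avoid relying on the sodium salt, which becomes the same species in buffer.

**Dosing.** Immediately before seeding, each plate's bacteria will receive 6 µL of 100 mM ester in ethanol, equivalent to 50 µM across the agar. Cholesterol will remain at 13 µM. We will add 80–100 eggs and score after 72 hours at 20°C.

**Comparisons.** The primary contrast is the dauer fraction with ester versus 6 µL of ethanol, paired by day. A secondary arm with 50 µM free acid will test whether form matters here, since the supporting evidence is narrow. The positive control is 90 nM Δ7-dafachronic acid.

**Interpretation.** A reproducible partial reduction counts as rescue, although a metabolite may be responsible. We will report a negative result as inconclusive unless LC-MS/MS of washed worms confirms delivery.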